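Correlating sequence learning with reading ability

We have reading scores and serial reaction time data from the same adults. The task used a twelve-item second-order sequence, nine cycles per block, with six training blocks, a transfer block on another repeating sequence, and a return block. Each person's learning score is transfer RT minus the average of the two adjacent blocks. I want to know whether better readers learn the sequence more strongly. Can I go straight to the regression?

Rescore first. People begin adapting to a replacement sequence within two or three cycles, and need a similar period when the original comes back. Your score can therefore shrink through both a faster transfer block and a slower baseline. If better readers adapt faster, they could appear to have learned less.

1. Fix the windows before looking at any association with reading. Trials 3–26 give two cycles' worth while skipping the two unpredictable opening trials. Trials 85–108 give an equally long late window.
2. Find everyone's median correct RT per cycle, and plot the group curve through block six, transfer and return.
3. Compute initial cost as the early transfer median minus the late block-six median. If training shows rest or warm-up effects, subtract the early block-six median instead. This is the score closest to your question.
4. Compute adaptation as early minus late transfer, then subtract early minus late block six to remove ordinary drift.
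5. Assess recovery on its own, for example as early minus late return RT. Should you need the return block for drift correction, discard its first three cycles.
6. Retain the whole-block cost. With comparable baselines, its shortfall from the initial cost estimates the dilution. If the transfer curve is flat, prefer this more precise score.
7. Check split-half reliability, for instance by scoring alternate trials separately and correlating the halves across people. Short windows are noisy, and an unreliable score can conceal a real relationship.

Then relate reading to initial cost and adaptation separately.

The windows rest on modest gaze evidence in young adults, so your own curves are an essential check. Initial cost also isn't pure sequence knowledge, since a switch can slow responses whether or not the target was correctly anticipated. Likewise, adaptation may simply mean dropping old expectations. Distinguishing strategies requires recorded predictions, such as the last fixation before each target.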